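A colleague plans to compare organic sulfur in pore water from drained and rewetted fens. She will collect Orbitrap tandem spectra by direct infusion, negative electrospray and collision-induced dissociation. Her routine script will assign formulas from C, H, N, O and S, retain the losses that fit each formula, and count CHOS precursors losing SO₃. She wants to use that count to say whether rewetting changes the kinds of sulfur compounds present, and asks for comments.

The comparison depends on the CHOS formulas, and the script removes the matches that could challenge them. In terrestrial dissolved organic matter, some precursors match losses containing P, Cl or F, and CHOS assignments are especially affected. There is little evidence so far and no established rate, so she needs to examine her own spectra. The essential change is to match broadly before filtering.

1. Recalibrate with predictable losses such as CO₂ and H₂O, leaving peaks without formulas in the data.
2. Within each window, subtract every product m/z from every precursor m/z. Search the differences at ±0.0002 Da against thousands of losses from negative-mode reference spectra, with P, Cl and F represented.
3. Compare the matched elements with each formula, taking abundant, well-fragmented precursors first. Most should agree, with sulfur losses dominating for CHOS and nitrogen losses for CHNO. The shares vary widely, so a low share alone does not discredit a formula.
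4. Confirm that precursors that hardly fragment give few or no matches. This argues against wholesale coincidence without validating any particular match.
5. Where conflicts recur, try reassignment with P, Cl and F allowed, and remeasurement at higher resolution. These may not settle it, since unresolved ions, misassignment and chance all remain possible. For chlorine, look for the ³⁷Cl isotopologue at a resolution that separates it from ³⁴S. Finding ³⁴S supports sulfur but leaves room for other ions.

She should keep formulas with agreeing matches, without claiming pure peaks. Where matches are few, as they tend to be for weak or unfragmented precursors, the check is inconclusive.

The fen comparison can go ahead on those terms. Repeatedly contradicted formulas should appear in the sulfur counts as uncertain, and no phosphorus or halogen compound should be reported without independent confirmation.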